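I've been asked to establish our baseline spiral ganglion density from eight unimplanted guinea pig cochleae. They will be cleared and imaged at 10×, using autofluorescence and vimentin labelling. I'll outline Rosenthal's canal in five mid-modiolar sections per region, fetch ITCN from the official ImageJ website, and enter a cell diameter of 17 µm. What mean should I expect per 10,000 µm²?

The usual figure is about 20 neurons. But borrowing a reference value assumes that my program makes the same decisions as the one behind that value, and all I have matched is its name and a cell size. A setting that I can't see still has some value. If it governs what gets accepted, every image will be biased in the same direction, and consistency among my samples won't reveal it.

The download source therefore matters. There are two ITCNs, and the one I was going to fetch reportedly offers no detection threshold and operates at 0.0. That yields around 1.6 times what a person counts, probably because slight peaks in brightness are taken for neurons. I should expect a reading in the low thirties. With that as our baseline, a healthy cochlea counted properly later would seem to have lost over a third of its neurons.

I'll get the version from the Center for Bio-Image Informatics at UC Santa Barbara instead, and set its threshold to 0.1. Anything counted at 0.0 that I can't rerun gets multiplied by 0.63, as a rough whole-cochlea estimate only. I'll also arrange blind hand counts of identical areas from each turn, record the source and threshold, and recheck that setting if my mean exceeds 30.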